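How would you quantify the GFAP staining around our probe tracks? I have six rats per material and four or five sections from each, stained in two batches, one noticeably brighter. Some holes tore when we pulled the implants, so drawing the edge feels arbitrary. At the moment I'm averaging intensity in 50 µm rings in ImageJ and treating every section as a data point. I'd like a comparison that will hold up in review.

Keep the rings, but make the rat your unit of analysis. Sections from one animal aren't independent, so you have six per group, and that is what a reviewer will challenge first.

Check next how the materials fall across staining batches. If both appear in each, you can adjust for brightness. If each material had its own batch, normalization can't reliably separate the two effects, and you should restain spare sections from every rat together.

I'd then work through coded images as follows:

- Use raw, unsaturated images with matched acquisition settings, from comparable cortical depths.
- Outline the hole on DAPI or autofluorescence, so GFAP doesn't influence the boundary. Use ImageJ's distance map to make rings that follow this outline out to about 500 µm.
- Mask torn sectors, folds and large vessels, extending each tear's mask outward as a wedge. Set an exclusion rule beforehand, such as less than half the perimeter intact.
- Subtract background measured on a no-primary control, then divide each ring by undamaged tissue in the same section and layer, perhaps 600 to 700 µm away. Confirm that the profile has flattened there and that this reference is similar between materials.
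- Choose one primary outcome, such as mean normalized intensity over 0 to 100 µm, and average it within each rat.

Compare those twelve values with a linear model containing material and batch. If a rat's sections span both batches, use section values in a mixed model with rat as a random effect. Report the difference with its 95% confidence interval, plot every rat, and show the distance profiles without testing each ring separately.

Report hole size and exclusions by material too, and look at the explanted probes if you kept them. A material that pulls its scar out with it can look deceptively good. Repeating the analysis without the innermost 25 µm, and having a colleague retrace a subset, will show whether your conclusion depends on the edge.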